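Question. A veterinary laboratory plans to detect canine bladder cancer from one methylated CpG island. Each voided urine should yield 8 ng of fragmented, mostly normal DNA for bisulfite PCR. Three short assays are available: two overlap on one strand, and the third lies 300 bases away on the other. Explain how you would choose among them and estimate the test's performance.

Model answer. The signal comes from a few molecules, broken into pieces. Under such conditions, finding one piece says rather little about whether another was captured. The distant assay would therefore probably detect dogs that the overlapping pair misses, and treating all three as interchangeable would forfeit those diagnoses.

In scarce human urine DNA, assays on different regions and strands often detect different patients. For dogs this is a suspicion to test. Pair the distant assay with the better of the others, accepting either as positive. With a and b detections among N cases, calculate U = a + b − ab/N. Provisionally forecast the larger single count plus 0.7 of its gap to U. Repeat for controls, since false positives also accumulate. Then run both on real urine from affected and unaffected dogs, and keep the pair if the added cases warrant the lost specificity.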